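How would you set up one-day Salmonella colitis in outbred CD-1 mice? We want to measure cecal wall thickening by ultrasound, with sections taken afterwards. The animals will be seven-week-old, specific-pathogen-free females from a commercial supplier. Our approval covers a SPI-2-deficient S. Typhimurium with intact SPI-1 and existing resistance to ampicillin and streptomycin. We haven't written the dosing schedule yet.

Best answer: You will have to disturb one microbial community to introduce another organism, and what you care about is how the tissue reacts. Whenever that is the arrangement, the means of disturbance becomes part of the model. Different antibiotics leave different survivors, and a gut that supports the newcomer perfectly well may still stay quiet.

For you, that would mean thin cecal walls in mice shedding plenty of Salmonella, and perhaps a mistaken verdict that ultrasound is too insensitive.

Most protocols would point you to streptomycin. In C57BL/6 mice, though, it can leave a SPI-2 mutant causing next to no inflammation at 24 hours, SPI-1 notwithstanding. Ampicillin pretreatment gives about a hundred times as much fecal lipocalin-2. The effect requires the microbiota, but its trigger hasn't been found. The evidence comes from inbred mice at one institution, so treat it as a lead for CD-1.

I would start with ampicillin and run a small streptomycin group (25 mg) beside it. Gavage 20 mg ampicillin sodium salt in 50 µL sterile water once, wait 24 hours, collect a baseline pellet and give 5 × 10^7 CFU orally. A working regimen should take lipocalin-2 from low or undetectable to well beyond 200 ng/g in a day, with roughly 10^9 CFU/g feces and colitis on sections. If ampicillin does that in your animals, use it for every imaging group.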